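Can a well-ordered specimen have the wrong dimensions? Muscle embedded in Technovit resin can still scatter X-rays as a regular array, although its filaments lie about 30% closer together than before. Preparing soft material for measurement can reshape it.

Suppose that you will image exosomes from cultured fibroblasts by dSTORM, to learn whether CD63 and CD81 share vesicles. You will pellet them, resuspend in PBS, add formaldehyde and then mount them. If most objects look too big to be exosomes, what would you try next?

Both measurements rely wholly on processed material, whose parts may move before they are locked down.

| Part | Muscle | Exosomes |
|---|---|---|
| Treatment | Dehydration and embedding | Fixation in suspension |
| Change | Shrinkage | Possible clumping |
| False reading | Tight native lattice | Large vesicles sharing markers |

The mechanisms differ, so formaldehyde's good record in unembedded muscle is no reassurance. It clumps suspended synaptosomes, which are isolated nerve terminals, despite short, cold exposure and quenching. The crosslinker EGS avoids visible added clumping there, but remains untested for exosomes.

Try 2–2.5 mM EGS for ten minutes, followed by 50 mM glycine. Allow an hour on positively charged glass without spinning, and confirm that the negatively charged vesicles attach. Compare suspension sizes with unfixed material by nanoparticle tracking. That comparison misses existing aggregates, so reduce pelleting and delays, and process separately dyed aliquots together. Two-coloured objects would cast doubt on apparent marker sharing.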